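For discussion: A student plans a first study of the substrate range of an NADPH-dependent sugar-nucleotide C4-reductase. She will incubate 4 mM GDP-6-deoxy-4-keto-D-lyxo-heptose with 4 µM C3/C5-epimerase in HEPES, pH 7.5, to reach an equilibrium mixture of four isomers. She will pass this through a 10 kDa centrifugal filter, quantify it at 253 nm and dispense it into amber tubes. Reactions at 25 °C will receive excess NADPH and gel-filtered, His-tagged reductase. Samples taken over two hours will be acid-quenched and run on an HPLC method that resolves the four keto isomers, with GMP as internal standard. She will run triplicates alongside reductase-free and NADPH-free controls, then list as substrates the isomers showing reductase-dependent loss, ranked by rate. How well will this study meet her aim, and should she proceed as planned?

An isomer can disappear from this mixture by being reduced, by decomposing, or by becoming another isomer that is then reduced. Only the first route makes it a substrate, so the question is whether the design separates them.

Keto sugar nucleotides are fragile, and acid quenching may cause further loss, but identically treated reductase-free samples should reveal that background. Quantification at 253 nm is reasonable because all four isomers carry the same guanine chromophore. Excess NADPH makes cofactor exhaustion unlikely. Epimerase carryover would matter, although an intact 10 kDa membrane should retain nearly all of a protein of this kind.

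Removing the added epimerase does not guarantee that interconversion stops, however. Sugar-nucleotide C4-reductases of this type are related to GDP-fucose synthase, which epimerises C3 and C5 and reduces C4 in one active site. If this enzyme has similar activity, it could convert several isomers into the single one it reduces. Gel filtration cannot remove an activity belonging to the reductase itself. Several peaks would then fall in a reductase-dependent manner, and their rates would partly reflect epimerisation.

Neither control would expose this. The mixture starts at equilibrium, so an epimerase produces no net change until reduction drains one component. Both controls lack that drain and would look stable, even with trace epimerase present. Rankings would also depend on the unequal starting concentrations of competing isomers.

As planned, the study carries a substantial risk of overstating substrate range. The blind spot is nearly certain, although whether this enzyme epimerises is unknown. She should proceed with two additions. First, incubate the unequilibrated starting isomer with reductase, NADP+ and a little of the filtrate, omitting each in turn, and look for new keto isomers. Second, identify the reduced products by NMR or authentic standards, since direct reduction preserves the C3 and C5 configurations. An isomer should be listed as directly reduced only when its matching product appears, and rates should be ranked only if interconversion is negligible.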